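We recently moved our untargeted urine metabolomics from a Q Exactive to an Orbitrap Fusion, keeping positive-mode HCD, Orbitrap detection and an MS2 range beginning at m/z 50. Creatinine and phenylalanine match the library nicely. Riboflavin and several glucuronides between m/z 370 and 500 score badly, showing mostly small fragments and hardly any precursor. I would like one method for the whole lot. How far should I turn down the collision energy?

Leave the energy alone until you have tested the first mass. Your Fusion may be detecting little above roughly five times that value, probably through inefficient transmission. With 50, ions fade beyond about 250, which spares phenylalanine but makes riboflavin look shattered.

Reports from other labs are mixed, so confirm this yourself. Inject phenylalanine, riboflavin and a heavy glucuronide with starts of 50, 70, 85 and 100. Hold the energy, AGC target and maximum injection time fixed. Read the absolute intensities of the precursors and large fragments. Anything that returns as the start rises was being lost to the scan range.

Take the lowest value that retains your identifying ions. I would expect about 85, which gives useful coverage to around 425. You will then miss small fragments such as 70, 72 and 84, so add and validate a scan from 50 for precursors below 250.

After that, try stepped energies of 10, 30 and 50%, aiming for a precursor at 15–45% of the base peak. Recheck the larger compounds' library matches on their own.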